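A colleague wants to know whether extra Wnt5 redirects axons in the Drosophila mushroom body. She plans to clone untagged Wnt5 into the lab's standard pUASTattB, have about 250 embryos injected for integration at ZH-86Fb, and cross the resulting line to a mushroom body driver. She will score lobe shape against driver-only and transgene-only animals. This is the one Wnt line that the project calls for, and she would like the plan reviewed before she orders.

Check which Wnt is going into the vector, since that settles the choice. Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill injected animals before adulthood with no Gal4 present, although labs have had differing outcomes with Wg and some get working lines. For those five, or a comparison including any of them, pJFRC81-Insulated-GGA at ZH-86Fb would be the starting point.

Her insert is Wnt5, which gives homozygous viable lines in pUASTattB at ZH-86Fb. She has no other Wnt line whose vector she must match, so the plasmid already in the freezer is suitable. The work can follow the ordinary routine.

1. Clone the coding sequence and verify the insert and its junctions by sequencing.
2. Have the planned 250 embryos injected, using a ZH-86Fb stock that supplies phiC31 integrase. Include a harmless pUASTattB construct at the same site as a reference for that session.
3. Note the numbers of larvae, pupae and adults to confirm that survival is broadly similar. Some losses are normal after any injection.
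4. Cross the adults to white-eyed flies, identify transformants among the offspring by eye colour, and record the number of founders.
5. Confirm the integration, establish stocks over a third chromosome balancer, and collect homozygotes, checking that they are healthy.
6. Examine Wnt5 expression in brains with and without the driver.
7. Raise the experimental animals and both control groups at the same temperature, and score the lobes blind to genotype.

The plan is approved. She should order Wnt5 in standard pUASTattB at ZH-86Fb.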